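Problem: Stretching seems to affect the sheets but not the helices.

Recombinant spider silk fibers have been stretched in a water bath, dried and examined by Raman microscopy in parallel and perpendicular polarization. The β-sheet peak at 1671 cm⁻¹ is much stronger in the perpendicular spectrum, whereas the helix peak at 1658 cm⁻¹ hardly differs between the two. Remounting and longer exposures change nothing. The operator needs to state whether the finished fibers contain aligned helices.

Possible cause: The helices may be disordered, or two aligned populations may be hiding each other. With P = (I∥ − I⊥)/(I∥ + I⊥), theory puts amide I at roughly +0.7 for axial α-helices and −0.7 for axial 3₁-helices. Similar contributions average to zero however long you collect.

Remedy: Look outside amide I. Fit the two spectra simultaneously from 1150 to 1750 cm⁻¹, tying positions, widths and shapes and keeping the original intensity scale. Give amide III about six components, including 1266 and 1241 cm⁻¹, and model 1416 cm⁻¹ with its neighbors. Compute P from heights, repeat on replicate spectra, and confirm that the 1640 cm⁻¹ coil peak comes out near zero.

Interpretation: Definite anisotropy at both 1266 and 1416 points to aligned helices, likely of both forms, provided that 1266 withstands changes in adjacent peak widths. A positive 1241 alone settles nothing, since the stretched sheets contribute there. Accept a random arrangement as plausible only when all helical bands are isotropic within tight errors, and otherwise mark the result unresolved.

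Confirmation: This explanation is not established for silks generally. Check orientation by polarized infrared near 1265 cm⁻¹ and helix types by solid-state ¹³C NMR.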